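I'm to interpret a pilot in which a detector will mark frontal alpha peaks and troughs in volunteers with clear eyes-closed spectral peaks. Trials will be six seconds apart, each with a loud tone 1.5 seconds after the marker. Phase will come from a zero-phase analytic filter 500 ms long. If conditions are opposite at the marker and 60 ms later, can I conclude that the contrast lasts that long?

Phase would mean little without a real rhythm, but these volunteers have clear alpha peaks.

I do have a filter that reads ahead, in trials containing a strong stimulus. When a tone starts at the marker, such filtering can squeeze opposite conditions to about 40° apart at 60 ms despite correct targeting, probably by moving later evoked activity backward.

That requires a response within the filter's span. My later reading uses data only up to 310 ms, and the tone arrives at 1,500 ms. The previous tone is over four seconds old, so neither response can contribute.

I'll keep the zero-phase analysis, take each condition's circular mean at both times, and conclude that the contrast in the filtered rhythm holds across those 60 ms.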